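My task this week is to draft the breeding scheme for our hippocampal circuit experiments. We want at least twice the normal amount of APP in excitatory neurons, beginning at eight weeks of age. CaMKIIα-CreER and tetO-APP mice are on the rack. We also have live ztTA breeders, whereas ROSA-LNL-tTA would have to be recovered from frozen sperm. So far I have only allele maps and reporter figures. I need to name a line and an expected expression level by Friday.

I will recommend recovering ROSA-LNL-tTA and quote two- to threefold total APP. That should serve for circuit work, though I would not promise plaques within a year.

Using the live ztTA breeders is tempting, particularly with CAG and the reporter figures in their favor. But what counts is how a converter behaves with neuronal CreER and tetO-APP together, and there ztTA can fail outright. I must pencil it in at endogenous APP until a blot says otherwise. The time saved on recovery could cost me generations of useless crosses.

I should admit on Friday that the failure is unexplained and could be peculiar to one colony. Our own cross needs checking whichever line we use.

I will ask for four induced triples, four uninduced triples to reveal leak, and matching nontransgenic, responder-only and Cre-negative double transgenic groups. At ten weeks, 6E10 and a positive lysate will tell me whether hippocampus contains any transgene. Y188/GAPDH divided by the nontransgenic mean will tell me how much. My standards will span 0.5 to 4 times endogenous, so that I can read a failure as reliably as a success.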